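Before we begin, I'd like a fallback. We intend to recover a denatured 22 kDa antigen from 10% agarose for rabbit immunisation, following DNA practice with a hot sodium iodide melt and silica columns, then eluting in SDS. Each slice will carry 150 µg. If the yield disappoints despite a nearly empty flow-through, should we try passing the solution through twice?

A second pass assumes that the sample failed to stick. But where heating comes ahead of adsorption, the sample can change so that sticking is easy and leaving is hard, and reloading does nothing for that.

Your empty flow-through would point that way. The antigen would most likely be on the membrane, perhaps tied into aggregates by oxidation, and you'd use up more slices chasing the wrong loss.

Change the melt, and do it from your first attempt. About 1% fresh DTT, added before warming, makes much more of the protein elute, which DTT in the eluent alone won't achieve. Use final concentrations of 5 M NaI and 1 M NaCl, with the pH just below 5 for a small extra gain at 22 kDa. Rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8.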